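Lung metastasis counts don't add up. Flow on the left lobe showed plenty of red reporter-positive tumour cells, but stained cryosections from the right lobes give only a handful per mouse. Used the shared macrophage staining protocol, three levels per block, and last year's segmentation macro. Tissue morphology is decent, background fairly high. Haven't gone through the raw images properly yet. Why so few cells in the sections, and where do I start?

My first suspect is the old macro missing cells against high background. Start by overlaying its masks on raw images from your highest-burden mouse and counting by eye.

- If cells are visible but missed, retune the threshold and size filters, checking channel order, pixel size and merged clusters.
- If cells are faint or absent, compare an unstained spare section. Methanol, acetone, heat retrieval or freezing unfixed can lose reporter signal. If yours is a large Stokes shift red such as LSSmScarlet, also check the shared protocol for a hydrogen peroxide block, since even 0.3% can quench it. Use PFA-fixed tissue and skip the damaging step, or use an antibody matched to your reporter, detected in far-red.
- If cells are bright but rare, three levels probably undersample patchy metastases. Section every 100 to 200 µm throughout and count per area.

Three 10 µm sections cover only around 1% of a lobe, so both results could be right. If they still disagree, check your flow gate against tumour-free lung, since autofluorescent macrophages can look red.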